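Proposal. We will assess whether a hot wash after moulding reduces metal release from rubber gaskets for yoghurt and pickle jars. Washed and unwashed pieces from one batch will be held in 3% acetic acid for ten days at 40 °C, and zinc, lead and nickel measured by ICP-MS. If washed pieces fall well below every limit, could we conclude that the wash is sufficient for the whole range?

Review. Success here is defined by a single extractant, while the claim covers unlike foods. Any extractant sees only the share of a contaminant that it can mobilise. A treatment that strips away that share will look complete, whatever remains available to other liquids.

Your wash might remove acid-soluble metal and leave the rest, perhaps metal bound in organic additives, though that is conjecture. You would then overrate the wash and clear the yoghurt gaskets on evidence that applies only to pickles.

Acetic acid can't be assumed to draw the most metal from an elastomer. With some formulations, 50% ethanol, the customary dairy simulant, extracts so much more lead or nickel that a comfortable pass becomes a failure. Please put washed and unwashed pieces into each liquid, in replicate, at 2 mL per cm², keeping your time and temperature and adding blanks for both. Call the wash sufficient only if every element's higher reading is within its limit.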